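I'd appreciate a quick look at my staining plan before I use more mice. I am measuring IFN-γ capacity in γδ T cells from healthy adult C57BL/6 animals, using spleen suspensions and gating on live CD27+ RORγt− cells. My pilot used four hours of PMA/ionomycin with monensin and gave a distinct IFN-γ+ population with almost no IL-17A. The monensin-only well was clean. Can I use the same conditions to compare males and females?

Yes, keep your conditions. PMA/ionomycin alone badly underestimates IFN-γ capacity in RORγt+ γδ T cells from the small intestinal lamina propria, where IL-23 priming brings out cells making both IL-17A and IFN-γ. Your cells are splenic, CD27+ and RORγt−. That subset readily makes IFN-γ on direct stimulation, and little IL-17A is expected, so there is no reason to add priming.

Split each spleen into a stimulated well and a monensin-only well at the same cell density. Incubate for four hours at 37°C with the concentrations from your pilot. Wash in cold PBS, stain for viability and surface markers, and then fix and permeabilise for the intracellular panel.

For each mouse, divide the IFN-γ+ count in your gate by the number of live CD27+ RORγt− γδ T cells, multiply by 100 and subtract the matching control percentage. Process age-matched males and females together so that the day of staining is not confounded with sex. Treat each animal as one replicate, and report the result as IFN-γ inducible by PMA/ionomycin.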